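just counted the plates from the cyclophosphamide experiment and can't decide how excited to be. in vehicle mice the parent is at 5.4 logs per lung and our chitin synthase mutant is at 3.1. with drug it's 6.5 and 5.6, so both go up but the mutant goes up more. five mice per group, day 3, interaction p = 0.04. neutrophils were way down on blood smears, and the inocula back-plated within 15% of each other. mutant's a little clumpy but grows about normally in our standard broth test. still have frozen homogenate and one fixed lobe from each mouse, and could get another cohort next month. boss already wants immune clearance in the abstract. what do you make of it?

I'd be moderately excited. The deficit shrinks from 2.3 logs to 0.9, about 200-fold to eightfold, which fits host defences restricting the mutant but also fits heat sensitivity. Mice approach 38°C nightly, where a wall mutant that grows at 37°C may fail, and cyclophosphamide may cool them by about a degree. The interaction can't separate these and is fragile with five per group. One time point can't separate killing from slower growth, and the parent could also be nearing a ceiling, narrowing the gap by itself.

First, compare both strains in broth and on agar at probe-verified 36, 37, 38 and 39°C. If relative growth and viability hold steady, cooling is an unlikely explanation.

Clumping is my other worry, since matched CFU can hide unequal cell numbers, and clumps affect both lung deposition and plating. Get GMS and H&E on the fixed lobes now, scored blind for fungal load, aggregates and inflammation, and run fungal qPCR on the homogenates. The same pattern in DNA would argue against a plating artefact. Don't rely on replating, as freezing may hurt the mutant more.

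Next month, add a complemented strain, check the inocula microscopically, and sample at about four hours as well as day 3. Size the groups for a smaller interaction than this one, probably eight to ten mice or more. Record core temperatures day and night. If the mutant is heat sensitive, include treated mice warmed to match controls: losing the rescue would implicate cooling. Equal deposition followed by falling mutant counts in vehicle mice would support killing, by immunity or heat. Naming neutrophils would take selective depletion that leaves temperature unchanged, since cyclophosphamide also hits other leukocytes.

For the abstract, leave out immune clearance and offer your boss: "The mutant's reduced lung burden was partly restored by cyclophosphamide."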